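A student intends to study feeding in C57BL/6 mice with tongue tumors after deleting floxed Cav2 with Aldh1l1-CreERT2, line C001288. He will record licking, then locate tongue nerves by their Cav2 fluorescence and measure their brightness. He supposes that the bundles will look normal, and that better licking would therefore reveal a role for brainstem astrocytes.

Question 1. What should he expect in the nerves?

He should expect less Cav2, though not necessarily complete loss. The driver lowers this protein in tongue nerves, most likely because Schwann cells recombine. Indirect effects through tumor size or nerve density could also play a part.

Question 2. How should he measure the change?

Picking nerves by Cav2 would skip the bundles that had lost most of it and make the tissue look spared. He should outline them with an independent marker, measure Cav2 above background in the glial area, and calculate one mean per animal. The comparison group should be tumor-bearing Cre-negative floxed littermates that received identical tamoxifen treatment.

Question 3. What would better licking allow him to conclude?

It would implicate the deletion without locating it. Astrocytes, ganglionic glia, Schwann cells and other expressing tissues, including liver, are all possible sources. He could try a more selective driver to narrow them down. From this cross alone, he should conclude only that deleting Cav2 in Aldh1l1-expressing cells improves licking.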